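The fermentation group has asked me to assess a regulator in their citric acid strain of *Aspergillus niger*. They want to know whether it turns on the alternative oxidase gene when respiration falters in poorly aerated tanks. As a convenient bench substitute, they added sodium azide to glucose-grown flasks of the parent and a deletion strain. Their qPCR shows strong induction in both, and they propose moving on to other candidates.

Before anything else, I must find out whether azide induces this gene by blocking respiration. Azide has other actions, and if one of them reaches the promoter, the mutant could respond well while lacking the very relay that matters in the tanks. More azide replicates would not reveal that.

My first step is therefore to compare the two strains under azide, antimycin A, myxothiazol and oxygen deprivation, finding working doses for this mould. If azide alone induces unusually strongly and ignores the deletion, I will suspect a second route.

The second step belongs with the first. I will give azide to cells lacking Complex IV and antimycin to cells lacking Complex III, using conditional depletion if deletions will not grow. Each is compared with its own untreated baseline, which may already be high. An on-target response should disappear, although residual complex would complicate a depletion result.

Third, I will run these comparisons as time courses in a medium that requires respiration. The signal may be brief, and glucose may suppress it while sparing a chemical route.

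Fourth, I will calculate retention for each stimulus as (deletion treated − deletion untreated)/(parent treated − parent untreated), all on one linear scale. Low retention with the selective inhibitors and low oxygen would keep this regulator on our list, whatever azide gives.

Fifth, I will use chromatin immunoprecipitation to ask whether azide brings the regulator to the promoter, since it could be engaged without being needed.

Sixth, if I can identify an azide-specific regulator, I will delete it and retest our candidate in that background. Deleting another member of the respiratory branch would leave the mask in place.

I am reasoning from cyanide in *Candida albicans*, and azide in this mould may behave differently. If the stimuli agree and target loss abolishes induction, we can move on. Today I can report only that azide induction is largely independent of the regulator.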